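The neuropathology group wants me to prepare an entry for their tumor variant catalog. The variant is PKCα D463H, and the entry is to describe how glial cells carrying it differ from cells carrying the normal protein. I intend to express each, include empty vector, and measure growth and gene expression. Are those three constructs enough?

D463H is catalytically dead, which makes me wonder about adding a second dead allele. I would need one if I were using failed rescue to argue that a function requires catalysis. D463H and D463N are equally inactive yet can act differently in cells, so that argument calls for both beside wild type at equal protein levels, with more trust in the one regulated normally. Since labs get differing results, I would also have to check the pair in my own line.

But the catalog asks what this exact variant does. Whether it acts through lost activity, altered binding or some new function, every consequence belongs in the entry. D463N would tell me about a protein nobody has asked me to describe.

I'll blot to confirm comparable amounts of variant and wild type, as I would for any expression experiment, and report the differences as effects of D463H without assigning them to loss of catalysis. Three constructs are enough, and I'm going ahead with them.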